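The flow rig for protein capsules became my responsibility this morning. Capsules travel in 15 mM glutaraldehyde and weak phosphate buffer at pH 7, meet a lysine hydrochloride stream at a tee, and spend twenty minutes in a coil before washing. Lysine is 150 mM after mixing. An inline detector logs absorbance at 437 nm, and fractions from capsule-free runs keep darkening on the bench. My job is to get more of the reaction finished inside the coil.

Most people would turn up the lysine pump first. That would shorten the residence time, though, and even a stronger feed at the same flow brings more chloride with it. Salt can slow this reaction enough to outweigh the extra amine, so I could already be past the best dose.

I will leave out the capsules, fix both flows, and swap pH-adjusted feeds to give 20, 50, 100, 150 and 200 mM after the tee. Another feed will give 50 mM lysine with 150 mM NaCl. If its signal drops toward that of the 200 mM run, salt is at least partly responsible.

For each feed I need the steady, blank-corrected outlet absorbance and a fraction to reread in the same cell tomorrow. The plateau shared by the high doses becomes my single denominator, so apparent conversion is outlet absorbance divided by that plateau. The highest value wins. My guess is around 50 mM, but that figure has little data behind it. Since yellowing only approximates aldehyde capture, I will also assay the outlet for aldehyde and believe that result if they conflict.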